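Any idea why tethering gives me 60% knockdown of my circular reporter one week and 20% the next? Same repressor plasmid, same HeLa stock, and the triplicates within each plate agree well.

My best bet is variable transfection, since triplicates sharing one mix hide differences between mixes. In order, I would check these:

1. Repressor delivery may vary. Premix the plasmids, use the same preps, fix complexing time and titrate the repressor onto its plateau.
2. Cell state or timing may differ. Seed counted cells, transfect at about 70% confluence, and keep passage range and harvest time consistent.
3. The proportion of linear reporter RNA may vary and respond differently. Compare circular and linear RNA by RT-qPCR, or use one purified circle batch.

Run three independent mixes on one day, with coat-protein-only controls, and blot for the repressor. Disagreement implicates mix preparation, while agreement points to weekly differences in cells or reagents. If it persists, test for mycoplasma and thaw a fresh vial.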